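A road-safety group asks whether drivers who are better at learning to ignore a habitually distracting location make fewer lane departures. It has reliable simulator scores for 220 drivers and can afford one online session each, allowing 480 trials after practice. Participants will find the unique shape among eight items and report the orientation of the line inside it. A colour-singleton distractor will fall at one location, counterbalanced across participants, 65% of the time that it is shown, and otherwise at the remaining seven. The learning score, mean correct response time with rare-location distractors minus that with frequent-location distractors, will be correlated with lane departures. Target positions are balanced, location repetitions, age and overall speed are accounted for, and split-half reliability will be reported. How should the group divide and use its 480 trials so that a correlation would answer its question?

Only trials containing a distractor enter the learning score, so it is tempting to show one on all 480, giving 312 frequent and 168 rare trials. That makes the score as precise as possible, but consider what it measures.

Suppose one driver loses 120 ms to a distractor and another loses 40 ms, and both learn to halve that cost at the frequent location. Their scores are 60 and 20 ms. They have learned proportionally the same amount, yet the more distractible driver looks three times better. If distractibility also causes lane departures, it could hide a benefit of learning or even make learning look harmful.

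The existing controls do not resolve this. Counterbalancing deals with inherently easy locations, and accounting for repetitions deals with brief priming. Adjusting for age and speed removes general slowness, but equally fast drivers can differ in distractibility. Even excellent split-half reliability could reflect stable distractibility.

Some trials must therefore measure the distractor's cost against displays without one. We could scatter these through the session and subtract them from the rare trials, but that cost would share the rare trials' noise with the learning score. Averaging over all distractor locations has another drawback, because learning itself changes that average. A cleaner baseline comes before any location is favoured.

Can the group afford one? Assume for illustration that response times have a standard deviation of 200 ms within a person. Cutting the learning phase from 480 to 320 trials raises the score's standard error from about 19 to 23 ms, before errors are excluded. That is a modest price, although both figures may rival the true differences between drivers. I am confident that a baseline is needed, and less sure of its ideal length.

The group should first run 160 trials, mixing 80 without a distractor and 80 with distractors spread evenly across locations. It should then run 320 distractor trials, with 208 at the frequent location and 16 at each other location. Lane departures should be related to the learning score with baseline distractor cost added to the planned covariates. Because a noisy baseline removes only part of the confound, the model should use split halves of both measures to allow for measurement error.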